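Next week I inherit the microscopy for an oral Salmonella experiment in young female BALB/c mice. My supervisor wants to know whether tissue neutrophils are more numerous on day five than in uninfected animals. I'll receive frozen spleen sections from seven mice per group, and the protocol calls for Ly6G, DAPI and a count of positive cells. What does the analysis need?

Ly6G counts go wrong in mouse distal colon because colonocytes there express the marker themselves, infected or not. My sections are spleen, which has no colonocytes, and the oral route of infection doesn't change that. Ly6G remains a good neutrophil marker in this organ.

I'll follow the protocol as written, image systematically spaced fields with constant settings and count nucleated Ly6G-positive cells per square millimetre. Then I'll average the fields for each mouse and compare the two groups, reporting the values as splenic neutrophil density.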